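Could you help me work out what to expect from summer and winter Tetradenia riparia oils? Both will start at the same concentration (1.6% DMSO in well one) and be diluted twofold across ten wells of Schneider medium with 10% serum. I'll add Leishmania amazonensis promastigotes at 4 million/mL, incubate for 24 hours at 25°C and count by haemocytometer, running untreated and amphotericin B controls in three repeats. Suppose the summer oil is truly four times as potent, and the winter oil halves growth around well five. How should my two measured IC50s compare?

The 1.6% DMSO in well one catches the eye, since that is enough to slow promastigotes somewhat, and your untreated control would not account for it. What matters for an IC50, though, is how much solvent remains where the curve crosses 50%. Because you are diluting into medium, the DMSO halves along with the oil. It falls to 0.8% in well two, 0.4% in well three, 0.2% in well four and 0.1% in well five, where the winter oil halves growth. A fourfold more potent oil reaches that point two dilutions later, in well seven, at just 0.025% DMSO. Adding the parasite suspension can only lower these figures.

Promastigotes tolerate 0.1% DMSO well over 24 hours, so the solvent will not appreciably shift either midpoint. It could contribute in the first well or two, but those contain 8 to 16 times the winter IC50 and 32 to 64 times the summer IC50, so the oils should already be suppressing growth almost completely there.

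You should therefore measure a summer IC50 about one quarter of the winter value. If C is the final oil concentration in well one, the winter IC50 will be near C/16 and the summer IC50 near C/64. Both fall comfortably inside your ten-well series, with points on either side to define the curves.

Express the counts relative to the untreated control, fit them against log concentration for each repeat, and compare the resulting IC50s. Haemocytometer counting will add some scatter, so individual repeats will not give a ratio of exactly four, but you should see the summer curve shifted by about two wells towards the dilute end, reflecting its real advantage in potency.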